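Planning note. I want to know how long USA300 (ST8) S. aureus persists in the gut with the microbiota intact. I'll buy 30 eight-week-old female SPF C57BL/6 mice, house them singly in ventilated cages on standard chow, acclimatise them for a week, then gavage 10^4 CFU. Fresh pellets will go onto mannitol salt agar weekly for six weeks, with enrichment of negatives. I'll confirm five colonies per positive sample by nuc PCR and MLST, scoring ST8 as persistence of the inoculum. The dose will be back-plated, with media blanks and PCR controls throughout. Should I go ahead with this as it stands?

My readout is ST8 in a pellet, so I need to consider how it could get there, or fail to. Stomach acid and the resident flora may eliminate much of a 10^4 CFU dose. Rapid clearance would still be a legitimate answer for that dose, and back-plating and enrichment make the negatives credible, although weekly sampling would only bracket the timing. I see no reason to raise the dose.

Could the organism be there already? SPF status does not necessarily exclude S. aureus, and supplier colonies can carry it. MLST would distinguish most resident lineages, but an abundant resident could crowd USA300 out of my five picks or compete with it, and a resident ST8 would be miscounted. Media blanks cannot reveal any of this. The acclimatisation week gives me a cheap opportunity to look.

The harder question is what happens after the bacteria are shed. They land in bedding, where S. aureus tolerates drying well, and can reach paws, fur and nose. Mice groom constantly and eat their faeces. Single housing stops exchange between animals but leaves each one free to dose itself again, possibly with more than I originally gave. A mouse carrying USA300 only in its nose could pass positive pellets for weeks, particularly with enrichment detecting a handful of cells. Every isolate would be authentic ST8, and I would wrongly call it gut persistence. Grid floors would not settle this, since mice take pellets directly from the anus and would still groom.

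I am fairly confident this ambiguity is real, though I cannot say how much shedding it would explain. I will go ahead with two changes. First, I will culture pellets and nasal swabs before gavage and exclude carriers. Second, I will move each mouse to a clean cage daily for three days before sampling, taking nasal and fur swabs alongside quantitative pellet counts. Sustained counts with negative swabs will support gut residence, while the remaining positives will be reported only as continued shedding.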